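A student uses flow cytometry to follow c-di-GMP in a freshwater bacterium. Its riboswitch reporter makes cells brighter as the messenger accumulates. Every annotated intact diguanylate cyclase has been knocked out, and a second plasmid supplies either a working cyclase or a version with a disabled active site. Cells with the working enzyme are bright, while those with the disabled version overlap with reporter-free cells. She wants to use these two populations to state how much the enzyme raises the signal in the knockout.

**Question 1. Does the dim population show the knockout's starting level?**

It may not, because those cells are making an extra protein. A disabled cyclase can lower c-di-GMP from around wild-type levels to below detection, possibly by pairing with remaining enzymes or stimulating breakdown. That change occurs inside the cell, so it misleads a cytometer just as it would a mass spectrometer. Her data support production by the working enzyme but leave the baseline unknown. Suppression has little evidence behind it and is not seen consistently between laboratories, so she must test for it.

**Question 2. What should she run and calculate?**

She should run the knockout with empty vector, working enzyme and disabled enzyme, plus wild type with empty vector. All four need the same reporter, inducer, antibiotics, growth phase and cytometer settings.

The empty-vector knockout supplies the baseline. Using median fluorescence from independent cultures, she subtracts it from the working-enzyme value to get the net effect, and from the disabled-enzyme value to get that protein's own effect. Working minus disabled addresses catalysis but can overstate the rise. Readings at autofluorescence are upper bounds, and fluorescence ratios need calibration before they can be read as concentration ratios. She should verify the pattern by LC-MS/MS at several times and under different conditions.

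**Question 3. What should she do if the empty-vector knockout glows?**

Once LC-MS/MS confirms a pool, she should inspect cyclase pseudogenes for an intact catalytic domain beyond the stop or frameshift, and for alternative starts nearby. She then expresses each candidate as far as its intact ortholog's stop codon, with tags on both ends to detect fragments. Empty vector and a construct missing the catalytic domain serve as controls. Because overexpression proves only capability, she finishes by deleting positive candidates from the knockout and comparing each with its immediate parent.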